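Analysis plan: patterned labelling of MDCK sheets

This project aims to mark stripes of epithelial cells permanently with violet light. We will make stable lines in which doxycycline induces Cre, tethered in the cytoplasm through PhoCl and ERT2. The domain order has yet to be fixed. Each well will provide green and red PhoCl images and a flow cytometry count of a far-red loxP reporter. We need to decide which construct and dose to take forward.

Red PhoCl fluorescence records photoconversion, which can occur without releasing active Cre. An enzyme tethered at both ends needs two separations and may give no recombination in stable inducible lines. Reporter switching will therefore be our endpoint, and images will serve only to set exposure.

**Construct.** We will use Cre-PhoCl-ERT2-linker-ERT2, with full-length Cre and nothing fused ahead of it. One separation then sheds both anchors, while the second ERT2 reduces the heavy leak that a lone anchor allows.

**Conditions.** Low and high expressers will be sorted before the reporter is introduced. Each pool will receive 2, 5 or 10 nM doxycycline for 24 hours, followed by washout and prompt illumination. Untreated, light-only and doxycycline-only wells will run alongside.

**Calculation.** We will count switched cells on day six, since early counts understate leak, and compute (doubly treated − untreated)/(doxycycline-only − untreated).

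**Decision.** We will keep the highest ratio that labels enough cells to define a stripe. Stronger expression raises background too. Support for this design is narrow, so these controls must establish its usefulness in MDCK cells.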